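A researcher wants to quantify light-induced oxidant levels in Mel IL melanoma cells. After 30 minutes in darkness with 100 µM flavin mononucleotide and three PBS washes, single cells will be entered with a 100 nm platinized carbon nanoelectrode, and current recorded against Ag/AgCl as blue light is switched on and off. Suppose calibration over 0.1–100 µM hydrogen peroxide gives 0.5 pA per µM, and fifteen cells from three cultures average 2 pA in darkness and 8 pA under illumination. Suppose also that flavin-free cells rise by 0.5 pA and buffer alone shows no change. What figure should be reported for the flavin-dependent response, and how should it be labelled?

Report about 11 µM, labelled as the mean flavin-dependent, light-induced rise in intracellular oxidants, in hydrogen peroxide equivalents.

Illumination adds 8 − 2 = 6 pA. Subtracting the 0.5 pA rise in flavin-free cells leaves 5.5 pA, and dividing by 0.5 pA per µM gives 11 µM, well within the calibrated range. Blue light could excite melanin or affect the electrode, but the flavin-free response is only about 8% of the rise and has been subtracted, while buffer shows none. The word "equivalents" is appropriate because the electrode was calibrated with peroxide but can respond to other species. State that fifteen cells were measured, and give the variation across the three cultures.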